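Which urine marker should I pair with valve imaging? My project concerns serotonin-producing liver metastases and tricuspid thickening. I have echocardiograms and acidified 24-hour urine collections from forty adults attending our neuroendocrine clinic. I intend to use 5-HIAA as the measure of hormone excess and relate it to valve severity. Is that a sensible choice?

Yes, use 5-HIAA. The time to hesitate is when such tumors are growing in mice. Their urinary 5-HIAA may remain close to control values during valve remodeling, which makes urinary serotonin relative to creatinine worth measuring. Clearance through glucuronidation is a possible explanation, although findings differ among labs and anyone using mice should check both markers.

Your collections come from people. Humans break down most serotonin through monoamine oxidase to 5-HIAA, and its urinary excretion is the established marker for this disease.

Multiply the concentration in mg/L by the 24-hour volume in liters to obtain mg per day, and interpret that against your laboratory's reference interval. Review collection times and creatinine excretion for signs of missed urine. Confirm that participants avoided serotonin-rich foods, such as bananas, pineapple and walnuts, and record their medications, especially somatostatin analogs. Note any kidney impairment, which can lower urinary values. Then plot daily excretion against echocardiographic severity as you intended, using a rank correlation if severity is graded.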